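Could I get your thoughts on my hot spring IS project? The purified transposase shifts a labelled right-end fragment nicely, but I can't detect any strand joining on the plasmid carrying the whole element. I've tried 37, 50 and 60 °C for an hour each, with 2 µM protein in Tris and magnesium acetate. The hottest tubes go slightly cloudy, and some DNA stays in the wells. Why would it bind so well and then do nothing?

Binding one end only shows that the DNA-binding domain works. Joining usually needs both ends paired in a properly assembled complex, and my best bet is that 2 µM protein is coating or aggregating the plasmid instead. The cloudiness and DNA in the wells fit that.

I'd tackle it in this order.

1. Reduce the protein and release the DNA. Titrate 20 nM to 1 µM against 5 to 10 nM plasmid. Stop with EDTA, 0.5% SDS and proteinase K before loading, since products may be trapped in the wells.

2. Keep it soluble when hot. Heat the protein alone, spin it, and check the supernatant by SDS-PAGE. If it precipitates, try 150 to 250 mM potassium glutamate and 10% glycerol, and bind it to DNA before warming to 50 or 55 °C. A tag such as MBP may be what's unfolding. Switch to HEPES too, because Tris set at room temperature drops nearly one pH unit by 60 °C.

3. Make sure you could see the product. Many enzymes join only one strand, which barely shows on agarose, so use outward-facing PCR across the ends and sequence any band. If yours is a cut-and-paste family, add a separate target plasmid and look for insertions. An IS200/IS605 enzyme needs single-stranded substrate.

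4. Try linear donor, especially if yours is a copy-out family such as IS256. Supercoiling can suppress end joining by an otherwise active enzyme. Cut once in the backbone before adding protein, leaving both ends and their flanks intact. Run equal uncut plasmid alongside, since other transposases prefer it and yours could go either way.

5. Try another metal. Compare 5 to 10 mM magnesium with 1 to 5 mM manganese, which often reveals weak activity.

6. Check the other end and the active site. Repeat the shift with the left end and competitor DNA, and align the protein with active relatives, because decayed copies can still bind.

For the next experiment, cross three protein concentrations with linear and supercoiled donor at 37 and 50 °C, including no-protein controls, and read it by gel and PCR. If that's blank in both metals, run your labelled end on a denaturing gel after incubation, making sure it includes flanking DNA. Cleavage there puts the block at pairing or joining. If there's none, try precleaved ends with a supercoiled target plasmid to test strand transfer directly.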